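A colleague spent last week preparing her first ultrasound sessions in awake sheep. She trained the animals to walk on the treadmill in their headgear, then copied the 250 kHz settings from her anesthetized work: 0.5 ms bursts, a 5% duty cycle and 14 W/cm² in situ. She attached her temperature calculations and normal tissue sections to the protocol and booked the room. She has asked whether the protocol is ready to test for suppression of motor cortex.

It needs an awake tolerance test for every sheep first. Her attachments address injury, yet most conscious sheep may toss their heads or lurch at this intensity, spoiling the muscle recordings. Neither the training nor the low duty cycle rules that out.

She should give each animal about ten seconds of the intended pulsing and watch. If it reacts, she should turn the intensity down and try again until it is undisturbed. She should expect to end at about a third of her setting, near 5 W/cm² in situ, and sometimes much lower. That estimate has little evidence behind it, so each animal's behavior must decide.

Each final intensity should be recorded and reused for off-target controls, with on-target, off-target and no-ultrasound sessions randomized and filmed to exclude stray movement.

The reduction need not cost her the effect. She can check by recording from both hind legs and comparing rectified amplitude with baseline in 30-second segments. She is looking for a reversible contralateral fall of several percent that the controls lack.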